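Have you noticed how easily a change of form passes for a change in amount? Bridges between germ cells in fetal mouse ovaries are often counted by staining for TEX14. That protein arrives gradually, so many young bridges are missed, and maturation masquerades as rising connectivity.

An antiserum against a protein's tail can mislead too. Add a tag to that tail and the band may disappear, possibly because the free end was required, although nothing has been degraded. In both cases the probe sees only one state of its target. That brings me to your proposal.

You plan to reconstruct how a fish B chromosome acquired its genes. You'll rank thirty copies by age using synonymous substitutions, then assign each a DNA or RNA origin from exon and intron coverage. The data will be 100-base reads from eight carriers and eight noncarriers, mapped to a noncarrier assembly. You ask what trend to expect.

Your ability to detect something varies along the very axis you are studying, which can manufacture a trend. The aligner is your stain and the introns are your bridges, except that these become harder to see with age. Young duplicates will show excess throughout, while old ones may show it only in conserved exons. I would expect an apparent early era of retrotransposition, even if every gene arrived as DNA.

Please treat exon-only genes as unresolved, since their introns may simply be too divergent to align. Compare carrier and noncarrier long reads with a genomic aligner, counting a copy as complete when excess continues through variant-rich introns. That pass can lose authentic retrocopies, so give candidate reads, including clipped and unmapped ones, their own splice-aware alignment in GMAP. Put an RNA origin on your timeline only where reads join exons directly.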